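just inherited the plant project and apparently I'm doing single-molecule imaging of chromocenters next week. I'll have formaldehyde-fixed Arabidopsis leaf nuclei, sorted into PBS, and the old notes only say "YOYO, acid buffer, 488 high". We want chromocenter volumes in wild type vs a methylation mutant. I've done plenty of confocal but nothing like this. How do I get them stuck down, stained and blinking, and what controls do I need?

Your notes probably describe fBALM, where acid destabilizes DNA so YOYO-1 binds transiently and flashes. Acidify gradually on the sample, because ready-made acid buffer can shrink even fixed nuclei within minutes and bias your volumes. Plant nuclei may respond differently, so pilot these starting conditions on spare wild type, and ask for the old buffer recipe.

Settle nuclei on poly-L-lysine coated #1.5 glass for 30 minutes, or spin them down gently. Postfix in 2% formaldehyde for 10 minutes, wash, and treat with RNase A (100 µg/mL, 37 °C, one hour). Add fiducial beads and never let them dry.

Try 1, 10 and 100 nM YOYO-1 for 45 to 60 minutes, wash, and seal in PBS with 10% glucose, 0.5 mg/mL glucose oxidase and 40 µg/mL catalase. Mix this fresh, since aged buffer is already acidic. It acidifies over three to five hours, so follow a parallel dish, aiming for about pH 3.7 to 4.

Use inclined 488 illumination around 1 kW/cm², 30 to 50 ms exposures and 30,000 frames. Let the initial glow fade into separate flashes. Lower the dye if they overlap, and check pH and power if they're scarce.

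Volumes need calibrated 3D imaging, usually astigmatism over several planes. Run no-dye and DNase controls, and compare confocal stacks of the same nuclei before and after acid for shrinkage in both genotypes. Match ploidy when sorting, image both genotypes each session, and aim for 15 nuclei each from three preparations, segmented blind at matched localization counts.

Take DAPI confocal stacks of spare nuclei too. They may reveal a large volume difference, and 3D SIM is a good fallback.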